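Dear student,

Anyone preparing frozen brain sections for laser capture would assume that processing erases fluorescent proteins. Soluble ones do vanish, probably by leaking out. Yet those fused to proteins that cross the membrane several times still outline neurons after ethanol and xylene. A well-secured portion can stay detectable when the rest is gone, which brings me to your plan.

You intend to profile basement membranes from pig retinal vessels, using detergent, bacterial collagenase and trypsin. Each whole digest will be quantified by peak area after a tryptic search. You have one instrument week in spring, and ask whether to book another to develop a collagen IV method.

Collagenase is your harsh processing, and the shredded helix is your lost signal. The survivor is probably the NC1 end domain, although it resists cutting and isn't anchored, so you must keep the liquid it enters. Overlook it, and you may spend a week recovering a signal you already have.

In human retinal vessels, this workflow leaves collagen IV a leading component, at roughly 13–21% of matrix peak area. I suspect pig is similar, but test one preparation first. Confirm that it dissolves fully, inject 2 µg, and look for prominent collagen IV with α1 about twice α2. If you see both, book only the one week.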